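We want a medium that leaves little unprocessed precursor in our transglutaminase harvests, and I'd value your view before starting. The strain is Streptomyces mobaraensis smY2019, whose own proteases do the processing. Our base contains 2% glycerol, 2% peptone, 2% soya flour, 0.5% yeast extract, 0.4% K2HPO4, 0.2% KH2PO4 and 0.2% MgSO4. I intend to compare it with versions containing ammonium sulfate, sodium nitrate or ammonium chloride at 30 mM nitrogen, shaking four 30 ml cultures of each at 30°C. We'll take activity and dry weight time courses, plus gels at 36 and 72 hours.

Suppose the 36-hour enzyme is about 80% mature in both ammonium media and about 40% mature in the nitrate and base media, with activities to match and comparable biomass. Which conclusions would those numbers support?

Let's first ask whether the salts could be acting simply as salts. At 30 mM nitrogen, we add 15 mM ammonium sulfate or 30 mM of either other salt, raising ionic strength by about 45 or 30 mM. Our phosphates and magnesium sulfate already supply roughly 120 to 150 mM. That modest rise would have to double maturation, yet sodium nitrate matches ammonium chloride in ionic strength and does nothing. For the anions to be responsible, chloride and sulfate would need coincidentally equal effects that nitrate lacks, with roughly 8 to 17 mM sulfate already present, depending on the hydrate. The shared ammonium is a much better explanation.

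Next we can set acid production against buffering. Assimilating all the ammonium would release roughly 30 mM protons, against about 38 mM phosphate, of which 23 mM starts in the basic form. That could shift pH enough to affect the proteases. However, the complex ingredients supply roughly 300 mM nitrogen, add buffering and release ammonia as they are consumed, so the actual shift is probably much smaller. Reading pH at each sampling would tell us. Either way, this bears on how the supplement works, and the practical benefit would stand.

We could therefore conclude that either ammonium salt roughly doubles the mature fraction at 36 hours, cutting precursor from about 60% to 20%, while equal nitrogen as nitrate does not help. Comparable biomass argues against extra growth, and twice the activity with twice the mature fraction suggests more processing of a similar amount of enzyme. We couldn't yet say whether the proteases are more abundant, more active or less inhibited, or whether final yield improves. Either ammonium medium is the better choice for a 36-hour harvest, and the 72-hour gels will show whether the remaining precursor clears and whether the base catches up.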